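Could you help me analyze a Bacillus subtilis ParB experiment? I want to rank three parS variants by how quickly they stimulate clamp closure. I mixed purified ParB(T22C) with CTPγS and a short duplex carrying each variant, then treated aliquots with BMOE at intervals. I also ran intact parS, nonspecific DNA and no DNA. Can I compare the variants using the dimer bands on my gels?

The usual approach is to quantify the dimer fraction, and its flaw is that it can be mistaken for chromosome loading. In cells, hydrolyzing ParB is apparently largely open even when localized, while E78Q closes largely without parS. You, however, are measuring closure itself, using purified protein and a poorly hydrolyzed nucleotide, so go ahead. Divide dimer by total ParB in each lane, plot this against time and take the initial slope. Subtract the no-DNA slope, confirm that nonspecific DNA stimulates little, and rank each variant relative to intact parS.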